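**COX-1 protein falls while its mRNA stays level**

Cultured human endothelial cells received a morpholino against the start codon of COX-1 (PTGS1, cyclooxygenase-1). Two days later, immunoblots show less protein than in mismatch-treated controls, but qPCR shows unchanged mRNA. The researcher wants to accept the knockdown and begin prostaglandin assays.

Rejecting this knockdown for its steady RNA would discard a normal result. A translation-blocking morpholino can strongly deplete mitochondrial COX1 mRNA in human cells, although findings on translation inhibition vary between labs, and anyone targeting that transcript should measure its response. PTGS1, however, is a nuclear gene whose message is translated by cytosolic ribosomes. It merely shares the abbreviation.

The usual reading applies: morpholinos obstruct translation without cleaving RNA, so protein can fall while mRNA persists. Confirm the protein decrease in replicate cultures against a loading control, then proceed with the prostaglandin assays.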